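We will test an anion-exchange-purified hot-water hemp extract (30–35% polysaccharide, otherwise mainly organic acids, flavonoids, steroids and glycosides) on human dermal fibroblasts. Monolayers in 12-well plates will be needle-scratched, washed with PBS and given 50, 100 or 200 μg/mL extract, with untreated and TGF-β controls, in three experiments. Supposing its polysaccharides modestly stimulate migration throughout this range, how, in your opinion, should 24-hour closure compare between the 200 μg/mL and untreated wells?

A fibroblast at the scratch edge first loses its neighbours, may reseal a torn membrane, and spends a minute or so in PBS. Untreated cells experience the same handling, and a prompt wash leaves the surviving sheet attached. Once medium returns, the cell polarises over the next few hours, extends lamellipodia and crawls into the gap, exposed to extract throughout.

The main concern is whether it stays healthy enough to respond. At 200 μg/mL, it meets 60–70 μg/mL polysaccharide and 130–140 μg/mL of other material. To cancel modest stimulation, that remainder would have to slow or detach a comparable share of the edge cells, which could happen short of outright killing. However, hot water extracts cannabinoids and free sterols poorly, and anion exchange should deplete them further. Even if the whole remainder were small organic acids, it would amount to roughly 1 mM, which buffered medium handles with little change in pH or osmolality. Water-soluble flavonoids are largely glycosides, which generally enter cells poorly. An unusually potent saponin or other constituent is possible, but nothing in the description points to one, and these are ordinary concentrations for such extracts on fibroblasts. The cell is therefore likely to be attached and motile at 24 hours.

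By then it may also have divided, or met cells from the opposite edge. Division can add to closure, but it would not reverse the comparison. Meeting the opposite edge matters only if untreated wells also close almost completely, which is mainly a concern with narrow scratches in high serum. An image at about 12 hours would cover that possibility.

The 200 μg/mL wells should show modestly greater closure at 24 hours than untreated wells, with a smaller remaining gap and an intact monolayer behind it. They need not outperform the 100 μg/mL wells, but toxicity is unlikely to erase their advantage over untreated cells.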